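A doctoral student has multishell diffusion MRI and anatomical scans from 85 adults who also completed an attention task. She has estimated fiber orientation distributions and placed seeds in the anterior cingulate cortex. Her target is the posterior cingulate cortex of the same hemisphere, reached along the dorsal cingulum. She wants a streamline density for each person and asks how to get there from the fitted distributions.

Start from the signal. Water diffuses most freely along axons, so each voxel's measurement mixes contributions from its fiber populations. The fitted amplitude F(v,d) roughly reflects how much fiber in voxel v follows direction d. A probabilistic tracker chooses among permitted directions with probability increasing with F, and a route's probability is approximately the product of its step probabilities.

It follows that a route taking the weaker orientation through many successive voxels can nearly vanish. This happens to cingulate fibers heading laterally toward the insula and ventrolateral prefrontal cortex, across large anterior–posterior bundles. In that case, dividing each amplitude by its across-participant standard deviation within the crossing region can help.

Her route, however, runs along the cingulum. The desired orientation is itself the dominant one, so the repeated penalty never enters the product, and there is nothing to reweight.

She should therefore run ordinary probabilistic, anatomically constrained tracking on the unmodified distributions, keep the settings identical across people, and check that streamlines arch above the corpus callosum. Density is then the number reaching the target divided by the number seeded.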